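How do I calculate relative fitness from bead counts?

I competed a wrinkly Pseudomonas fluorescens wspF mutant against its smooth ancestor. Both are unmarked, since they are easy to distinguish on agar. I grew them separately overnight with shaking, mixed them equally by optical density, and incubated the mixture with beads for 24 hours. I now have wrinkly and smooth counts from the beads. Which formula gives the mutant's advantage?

The usual calculation takes the change in the log ratio of wrinkly to smooth colonies, but it assumes that every smooth colony descends from your ancestor. A wspF culture can generate its own smooth population in that time, probably because suppressors spare cells the cost of matrix. Those cells turn up on beads too. You would subtract them from the mutant and credit them to its rival, understating the mutant lineage's success.

Allow for something like a fifth to two fifths of mutant-derived colonies being smooth. Support for that range is narrow, so do not use it as a correction. Rerun as follows.

1. Give the ancestor a marker that you have checked is neutral, so that lineage can be scored independently of shape.
2. Start at least three mutant cultures from different wrinkly colonies, with no extra liquid transfers.
3. Disperse the aggregates. Try sonicating for 10 seconds at 30% amplitude, then check clumping and viability. Taking only suspended cells could favor smooth ones.
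4. Plate each mutant overnight and each starting mixture. Optical density tells you nothing about composition.
5. Dilute 1:100 into bead tubes, including mutant-only tubes, and shake for 24 hours at 28°C.
6. Vortex the beads, check dispersal, and score both marker and shape. For each class, colony-forming units per bead = colonies × dilution factor × recovery volume / plated volume.
7. Calculate the selection rate per day as ln(M/A) at harvest minus ln(M/A) at the start. M includes mutant-lineage colonies of both shapes, and A is the marked ancestor.

Alongside fitness, report smooth / (smooth + wrinkly) within the mutant lineage at both times, and restreak some smooth colonies to confirm that the change is inherited. Your answer describes that lineage as a mixture. It cannot tell you how purely wrinkly cells would have fared.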